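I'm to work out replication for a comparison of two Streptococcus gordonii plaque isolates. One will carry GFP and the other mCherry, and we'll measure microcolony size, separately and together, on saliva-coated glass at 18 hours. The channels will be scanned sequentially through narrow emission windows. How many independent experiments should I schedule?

Bleed-through is the obvious worry, but sequential scanning with narrow windows should handle it.

What bothers me is that every replicate repeats the same pairing of subject and tag. Replication shrinks random error, while a tag's effect comes back intact each time. If a construct bunches up one isolate, extra experiments will only make me surer that it naturally builds larger microcolonies.

In S. mutans, an mCherry construct can aggregate one clinical isolate and spare another, for unknown reasons. That's slim evidence, and only grounds for suspicion in S. gordonii, but equal growth and biomass couldn't clear our strains.

So the first three experiments go to choosing labels. I'll make both isolates in both colors and grow each alone, alongside the untagged parents, all with one spectrally separate counterstain. From five stacks per sample I'll compare coverage, thickness and aggregate size, dropping any version consistently outside its parent's replicate scatter. Then I'll pick a passing pair and use its variation between experiments to size the main comparison.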